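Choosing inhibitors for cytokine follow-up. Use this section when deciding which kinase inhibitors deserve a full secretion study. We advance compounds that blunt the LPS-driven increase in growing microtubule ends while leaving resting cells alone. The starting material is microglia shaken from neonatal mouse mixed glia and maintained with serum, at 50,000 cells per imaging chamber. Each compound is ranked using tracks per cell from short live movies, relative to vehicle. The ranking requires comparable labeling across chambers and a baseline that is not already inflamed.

1. Obtain single-stranded AAV-DJ, also sold as AAV2/DJ, with CBh driving a plus-tip-binding peptide joined to eGFP. Although microglia are known as difficult AAV targets, this standard capsid readily transduces these cultures. Specialized capsids, self-complementary genomes and mRNA add unnecessary work.
2. Reserve imaging for two days after transduction. This matters most for planning, because the customary five to seven days is roughly threefold too long. Everything should finish within four days of plating.
3. Seed onto collagen IV-coated glass in DMEM supplemented with 10% FBS and 10 ng/mL CSF-1. Permissiveness depends on setting, so do not assume it extends to adult, human or serum-free cultures, slices or animals.
4. Qualify each lot at the dose below, a third of it and three times it. Count fluorescent cells and select the lowest dose yielding discrete comets in five-minute recordings. Support comes from a single laboratory, findings elsewhere are mixed, and the optimal dose is unknown. If this fails, consider mRNA or a specialized capsid.
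5. Start from 5 × 10^4 vector genomes per cell, using volume = cells × MOI ÷ titer. One chamber takes 2.5 µL at 10^12 genomes/mL. Accept the low, even signal, since it suits comet detection.
6. Measure Nos2, Ptgs2 and Il1b by qPCR in untreated, virus-only and LPS-treated cells. Virus should cause no detectable increase, and any prior activation would distort the ranking. This panel cannot rule out subtler changes, such as interferon responses.
7. Verify responsiveness in transduced vehicle controls with 5 µg/mL LPS. Look for more outward growth within about an hour and peak track numbers around four hours. Without that response, inhibition cannot be judged.
8. Film each compound with and without LPS at four hours, alongside matched vehicle chambers. Advance those that reduce the increase across independent cultures without lowering resting counts, since a lower baseline suggests a general effect on microtubules or cell health.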